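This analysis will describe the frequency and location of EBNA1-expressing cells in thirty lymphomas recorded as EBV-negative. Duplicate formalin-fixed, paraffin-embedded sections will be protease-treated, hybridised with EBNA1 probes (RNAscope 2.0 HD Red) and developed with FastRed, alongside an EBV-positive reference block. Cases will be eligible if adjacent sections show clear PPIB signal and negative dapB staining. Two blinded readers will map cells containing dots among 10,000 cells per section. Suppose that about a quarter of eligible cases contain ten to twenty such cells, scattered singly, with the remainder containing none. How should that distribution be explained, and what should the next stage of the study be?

The distribution will be read as rare EBV-infected cells, about 0.1–0.2% of those examined, in roughly a quarter of nominally negative cases. The next stage will establish which cells they are, by combining EBNA1 hybridisation with markers suited to each lymphoma, supported by EBER staining and EBV qPCR on adjacent sections.

With so few positive cells, nonspecific probe binding deserves consideration, but it fits this pattern poorly. RNAscope amplification requires paired probes to bind side by side, so isolated stray binding rarely produces a dot. Negative dapB staining argues against background from the tissue or detection chemistry. Although dapB cannot test the EBNA1 sequences themselves, the other cases do. Sporadic binding, or cross-reaction with a common human transcript, should give some positive cells in most blocks. Here, three quarters have none among 10,000 cells per section, despite receiving the same probes and having intact RNA by PPIB. A general background yielding ten to twenty cells in some sections would essentially never leave all the rest at zero.

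Singly scattered cells do not indicate a uniformly infected tumour clone, so the cases will retain their conventional EBV-negative classification. Each will be reported with its frequency, map and agreement between duplicates and readers. Co-labelling will then show whether the signal lies in bystander lymphocytes or in a small minority of tumour cells.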